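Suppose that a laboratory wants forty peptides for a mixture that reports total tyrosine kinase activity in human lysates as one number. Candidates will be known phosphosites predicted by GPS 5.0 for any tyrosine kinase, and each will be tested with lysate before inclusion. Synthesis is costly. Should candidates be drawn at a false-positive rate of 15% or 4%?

Selecting the best scores from many models can enrich for items that they jointly favour. Indeed, GPS 5.0 tyrosine kinase sets overlap more at the stricter setting, perhaps through a bias towards familiar sites. This spoils attempts to say which kinase produced a signal.

The overlap may well be present here, but the assay makes no such attribution. Its readout is pooled, and a peptide is useful whether one kinase or ten can phosphorylate it. The expense lies in making peptides that none accepts.

The ordinary preference for confident predictions therefore holds. The laboratory should use 4%, merge the lists, and test candidates until it has forty that work.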